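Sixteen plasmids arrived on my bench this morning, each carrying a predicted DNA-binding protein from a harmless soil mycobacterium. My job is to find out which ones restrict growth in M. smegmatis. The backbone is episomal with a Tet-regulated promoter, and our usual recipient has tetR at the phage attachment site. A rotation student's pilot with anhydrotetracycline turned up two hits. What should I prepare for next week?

I need two batches of competent cells, our usual recipient and its parent without tetR. It is tempting to skip the parent because inhibitory constructs would give hardly any colonies, but that loss is my more sensitive readout. Inducer may only partly free the promoter, and adjusting inducer or repressor levels cannot guarantee enough protein to reveal every inhibitor.

Both hosts will receive equal DNA amounts of all sixteen constructs, empty vector and a known inhibitor, plus a mock electroporation. I will normalize colonies per microgram to each host's empty vector. Good recovery with uninduced TetR but a roughly thousandfold collapse without it means inhibition. A tenfold shortfall could be innocent. I will start by splitting them at a hundredfold and check that with independent repeats, since these proportions may not hold for my protein family.

I also need plates spanning 0 to 50 ng/mL anhydrotetracycline for spotting the TetR transformants. Either test can establish a hit if it repeats. Before accepting any negative, I want healthy repressor-free colonies whose promoter and insert sequence correctly.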